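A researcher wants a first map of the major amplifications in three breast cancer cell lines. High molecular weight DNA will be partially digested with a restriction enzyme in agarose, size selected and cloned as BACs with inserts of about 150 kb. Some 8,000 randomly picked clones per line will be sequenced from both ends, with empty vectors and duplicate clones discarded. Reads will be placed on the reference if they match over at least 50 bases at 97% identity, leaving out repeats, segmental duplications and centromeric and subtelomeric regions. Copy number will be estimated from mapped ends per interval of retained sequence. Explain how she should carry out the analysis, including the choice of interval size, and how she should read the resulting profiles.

A random BAC library samples DNA roughly in proportion to its abundance, so amplified regions yield more clones. With 8,000 clones, she has about one per 400 kb before mapping losses, and the two ends of a clone count as one independent observation.

She should use windows of about 2 to 3 Mb of retained sequence, each expecting roughly five clones, and divide counts by the genome-wide average. Peaks can be tested against a count distribution, allowing for the number of windows, then refined with smaller windows where clones are dense.

Could uneven cloning or mapping create false peaks? Restriction-site spacing and base composition largely average out over megabases, leaving differences of perhaps twofold or less, and the worst mapping regions are already excluded. A tenfold amplification filling a window gives about 50 clones against five, far beyond that bias.

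She can therefore read tall peaks of distinct clones as major amplifications, with height approximating copy number relative to the line's average. Single-copy changes and isolated empty windows lie within sampling noise.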